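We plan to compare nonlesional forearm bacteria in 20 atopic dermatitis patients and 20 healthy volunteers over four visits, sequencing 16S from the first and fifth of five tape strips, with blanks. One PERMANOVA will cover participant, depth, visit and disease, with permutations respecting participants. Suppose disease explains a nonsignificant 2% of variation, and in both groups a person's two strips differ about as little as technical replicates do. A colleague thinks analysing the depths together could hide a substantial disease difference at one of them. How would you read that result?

Your colleague's concern would apply if patients differed from volunteers at one depth only, or in opposite directions at the two. But either pattern requires the first and fifth strips to differ within people in at least one group. You find them about as alike as technical replicates in both groups, so any depth-specific disease effect is limited to roughly the size of technical noise. Pooling is unlikely to hide anything substantial.

Could the strips agree simply because both are dominated by reagent or tape DNA? That can happen with sparse forearm samples, but your blanks would reveal it, and nothing you describe suggests it. The model also needs to test disease by shuffling whole participants between groups, without letting the participant term absorb it first, which I take your permutation scheme to cover.

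I would read the result as it stands: there is no detectable overall difference in nonlesional forearm community composition, and separating the depths should give much the same answer. With 20 people per group, a small shift or a change in one taxon, such as Staphylococcus aureus, remains possible. The conclusion applies to relative composition in the outer stratum corneum that five strips reach.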